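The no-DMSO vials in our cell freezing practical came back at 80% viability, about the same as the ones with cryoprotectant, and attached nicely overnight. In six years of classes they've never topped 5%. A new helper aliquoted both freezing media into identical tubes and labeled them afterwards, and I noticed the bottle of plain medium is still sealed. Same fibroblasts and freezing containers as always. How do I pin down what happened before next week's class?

Almost certainly both sets got DMSO medium. The sealed bottle suggests the plain medium was never dispensed, and a simple label swap would still have left one set dead.

Ask the helper which bottles they used, and check whether the DMSO medium has dropped by twice the expected volume. If aliquots remain, compare them with known plain medium on an osmometer: 10% DMSO reads well over 1,000 mOsm/kg or fails to freeze, against roughly 300.

To confirm, freeze cells in the suspect aliquot, medium from the sealed bottle and fresh DMSO medium. Thaw after a day or two at −80 °C and check viability and attachment. Only the truly plain group should die.

For next week, label tubes before filling, use different cap colors and dispense one medium at a time.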